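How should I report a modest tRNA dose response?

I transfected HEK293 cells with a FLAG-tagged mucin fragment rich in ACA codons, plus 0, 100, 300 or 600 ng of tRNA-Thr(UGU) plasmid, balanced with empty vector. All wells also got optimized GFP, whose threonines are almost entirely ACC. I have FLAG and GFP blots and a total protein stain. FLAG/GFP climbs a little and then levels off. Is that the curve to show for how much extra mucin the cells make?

Recalculate it using the stain first, because your GFP has probably risen too. Threonine tRNAs are scarce in HEK293 cells, and extra tRNA-Thr(UGU) can increase optimized GFP even though ACC is conventionally assigned to another tRNA. A modified wobble uridine might explain this, but that idea leans on analogy with yeast.

If GFP doubles, your ratio shows only half the true fold change. Your plateau could simply mean that both proteins are climbing together.

1. Divide FLAG by total protein in each lane, then divide by the same quantity at 0 ng. This is your mucin curve.
2. Do the same for GFP and show it alongside. It qualifies as a normalizer only if it stays flat.
3. Average independent transfections, since the stain cannot correct for delivery. Measure plasmid uptake if you suspect that it varies with dose.
4. Repeat the titration without mucin, and with an unrelated tRNA, to see whether GFP responds by itself and specifically.

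If GFP does rise, FLAG/GFP tells you only how much more responsive the mucin is than GFP.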